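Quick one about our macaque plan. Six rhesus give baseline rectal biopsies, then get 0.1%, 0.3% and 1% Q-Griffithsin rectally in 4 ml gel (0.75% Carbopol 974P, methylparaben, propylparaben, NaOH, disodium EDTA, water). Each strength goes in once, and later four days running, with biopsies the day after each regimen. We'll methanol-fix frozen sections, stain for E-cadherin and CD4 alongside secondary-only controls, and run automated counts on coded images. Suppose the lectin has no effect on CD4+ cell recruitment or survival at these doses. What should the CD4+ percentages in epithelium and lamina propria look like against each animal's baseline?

With an inactive lectin, any shift from baseline would have to come from the gel, the procedure or sampling. The gel deserves a moment's thought, because the baseline is untreated tissue and any irritation from the carrier would look like a drug effect.

To move CD4+ counts, though, it would need to injure or inflame the mucosa enough to show a day later. Rectal gels that do this are typically strongly hyperosmolar, from a heavy load of glycerol or propylene glycol, or contain a detergent such as nonoxynol-9. Yours is mostly water with a little neutralised, essentially unabsorbed polymer. Parabens and EDTA at ordinary preservative levels are mild, and 4 ml will be diluted by secretions and largely cleared between doses. Even four daily applications are unlikely to recruit or deplete enough cells to stand out from normal biopsy variation.

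That variation will be most of what you see. Lamina propria values will move with how close a section lies to a lymphoid aggregate, and epithelial values will be proportionally noisier because there are so few CD4+ cells to count.

So expect the CD4+ percentages in both compartments to stay around each animal's baseline, some a little up and some a little down, with the lamina propria remaining well above the epithelium. There should be no trend from 0.1% to 1%, and no consistent difference between one dose and four.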